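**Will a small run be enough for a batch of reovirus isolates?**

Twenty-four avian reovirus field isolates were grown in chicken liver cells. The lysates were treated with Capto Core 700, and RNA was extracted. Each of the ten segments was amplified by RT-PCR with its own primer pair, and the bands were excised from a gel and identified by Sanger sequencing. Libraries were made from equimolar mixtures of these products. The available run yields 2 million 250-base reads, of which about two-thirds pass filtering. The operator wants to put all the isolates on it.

Yes, they fit, and the libraries can be pooled as they are.

Reovirus runs fall short when resin-treated lysate goes straight into single-primer amplification. Large chicken RNAs probably pass the resin along with the virions, and that amplification is not selective enough to exclude them. Field isolates prepared that way typically give only 1–5% viral reads and need host rRNA depletion before reverse transcription.

These libraries, however, were made from excised bands of confirmed viral identity. Host material was left behind during the specific PCR and gel purification, so depletion would have nothing useful to remove. Size the run in the ordinary way.

1. Aim for 200× mean depth across the genome of about 23,500 bases.
2. Calculate raw reads per isolate as 200 × 23,500 / (usable read length × fraction passing filters × viral fraction). Allowing a viral fraction of 0.9 to cover stray products, 250-base reads with two-thirds passing give a requirement of about 31,000.
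3. Compare this with the run output. The batch needs about 750,000 reads, so 2 million leaves ample room for uneven pooling.
4. Quantify the libraries, combine them in equal molar amounts, and sequence them.
5. Trim adapters, primer sequences and poor-quality bases. Discard any host reads as usual, and assemble each isolate de novo.
6. Confirm that each assembly has ten segments totaling close to 23.5 kb, less the trimmed primer sites. Inspect every segment for about 30× coverage or better, since a high mean can conceal a gap.

If one segment is thin, check how much of its amplicon went into the mixture. If divergent, well-covered contigs appear for the same segment, the isolate may contain more than one strain and may need plaque purification or deeper sequencing.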